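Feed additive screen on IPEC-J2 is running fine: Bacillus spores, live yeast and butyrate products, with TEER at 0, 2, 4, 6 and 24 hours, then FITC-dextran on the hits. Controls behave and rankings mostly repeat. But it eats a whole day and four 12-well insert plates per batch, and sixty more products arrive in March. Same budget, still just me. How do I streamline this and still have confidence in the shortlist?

I'd switch to a lean first pass with three TEER readings and duplicate inserts, saving full replication and most dextran for the shortlist. Test that on your existing data first: rerank old batches using only baseline, 24 hours and the most informative early point, probably four hours, then drop replicates at random. If your confirmed hits still land in the top quarter or so, you can safely cut back. If one product class peaks at another time, batch it separately with its own early reading.

Check the live yeasts before ranking them on an early reading. On Caco-2, yeast can raise TEER nonspecifically for about six hours, even while junctions loosen, so a repeatable rise needn't mean a better barrier. IPEC-J2 may differ, so run dextran on all the yeast products in one batch, including low scorers. If the rankings disagree, shortlist that class by flux and skip its early reading.

Screen at one dose per class, matched by viable count or butyrate content, with duplicates on different plates. Allowing two vehicle wells and one reference product per plate leaves nine test positions, with a reusable blank kept separately. Four plates then cover 18 products, so sixty take about 14 plates over four batches. Normalise each insert to its baseline and then to its plate's vehicle wells, and rank within class so that butyrate doesn't crowd out the live products.

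Advance about 12 to 15 products, being generous with borderline or discordant results, since confirmation removes false positives but can't recover missed hits. Retest in triplicate on a fresh passage, adding two or three rejects to check the cutoff. Run FITC-dextran on those same inserts after the final reading and a wash, then repeat just the finalists once more. Set your pass criteria beforehand, and rerun any plate whose reference falls outside its historical range.

To recover more of the day, weigh products ahead, prepare live suspensions that morning in a block matching the plate layout, and use a spreadsheet that scores readings as you enter them. Seed weekly so a batch is always ready, and reserve one lot each of serum and inserts before March.

If many products turn out toxic or acidify the medium, a 96-well viability and pH check will save inserts. Moving to 24-well inserts is worthwhile only if they cost you less and you have time for a comparison run, as chopstick readings tend to be noisier.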